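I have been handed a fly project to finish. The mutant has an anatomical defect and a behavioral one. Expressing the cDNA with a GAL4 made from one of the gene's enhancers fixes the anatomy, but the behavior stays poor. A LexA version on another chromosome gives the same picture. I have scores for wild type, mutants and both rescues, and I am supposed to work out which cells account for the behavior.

A quick report saying "the behavior needs other cells" could discard exactly the right cells. An extra copy of a gene's enhancer can itself disturb one phenotype, even in normal flies, while another is rescued completely. Both my drivers carry that fragment, so their agreement settles little.

First I need each driver without an effector, in flies with normal gene function, at the rescue copy number. I will compare them with background-matched flies lacking the driver and score the behavior separately, since good anatomy cannot vouch for it. If both perform badly, I suspect the fragment, and the weak rescues locate nothing.

Then I need a sparse driver from an unrelated locus, harmless alone, with verified overlap with my candidate cells. I will run rescue and knockdown with the old constructs entirely absent. Full rescue plus a matching knockdown defect would implicate its cells, and I would check which express the gene.

Nobody knows how common this interference is. If my drivers prove harmless, I will turn to coverage, timing, dose, isoform and background.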